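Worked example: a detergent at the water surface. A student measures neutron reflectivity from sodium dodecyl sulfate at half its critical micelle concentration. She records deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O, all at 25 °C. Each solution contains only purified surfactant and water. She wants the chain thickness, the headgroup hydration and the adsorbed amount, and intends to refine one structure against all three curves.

A joint refinement assumes that changing isotopes leaves the structure alone. That assumption can fail when a polyelectrolyte holds extended structures, such as bilayer patches, beneath a monolayer. Their coverage may then need a separate value in each contrast. These solutions contain no polymer, and the surfactant at this concentration forms a simple monolayer. The student's shared fit is appropriate.

Use one layer for chains and another for hydrated headgroups. Share their thicknesses and volume fractions across the three curves, and require equal molar amounts of chains and headgroups. Calculate each layer's scattering length density as Σφᵢρᵢ, where φᵢ is a component's volume fraction and ρᵢ is its scattering length density in that contrast.

Obtain the adsorbed amount from the chain layer using Γ = φd/(N_A V), where d is its thickness, N_A is Avogadro's number and V is the volume of one chain. Compare this with the low-Q result on air-contrast-matched water. Expect no more than a full monolayer, about 4.2 μmol/m². Inspect the residuals as usual and report a single structure.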